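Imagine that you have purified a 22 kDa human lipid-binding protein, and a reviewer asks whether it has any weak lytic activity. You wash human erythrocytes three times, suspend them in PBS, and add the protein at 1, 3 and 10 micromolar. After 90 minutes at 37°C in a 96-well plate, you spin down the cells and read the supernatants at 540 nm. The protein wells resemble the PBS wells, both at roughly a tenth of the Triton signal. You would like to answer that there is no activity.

Set your zero with an inert protein in the same buffer as your sample. Here that means bovine serum albumin, or BSA, at 1, 3 and 10 micromolar. Albumin is about three times heavier than your protein, so make a second series matched by mass.

Why go to this trouble? Look at the color in your PBS wells. Washed cells can burst when incubated with no protein around them. Albumin reduces this, probably by coating the plastic and protecting membranes, and your protein may do so as well. If it prevents some lysis and causes about as much, it ties with PBS. You could be overlooking anything up to that tenth of the full signal, when common limits are only 2 to 5 percent.

So put four things on one plate: your protein, the matched BSA, PBS alone and Triton. Measure supernatant hemoglobin at the start and at the end. Now write this down, with A standing for final absorbance. Percent hemolysis equals 100 × (A_sample − A_BSA) / (A_Triton − A_BSA). Each dose uses its own BSA partner. Show the reviewer PBS as a separate result, and if it sits above BSA, you know it was the wrong zero.

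Next, inspect the controls. Did the BSA wells rise much from their starting value? Then adjust the albumin concentration, draw fresher blood or incubate for less time. Did you include carrier albumin everywhere? Then test without it too, since it can soak up some lytic agents.

Finally, be cautious about a narrow margin over BSA, because your protein may simply be the poorer protector. Look for dose dependence, and back it up with a different inert protein, an inactive mutant or a competing ligand. This advice rests on bench observation, with no settled mechanism or best albumin concentration, so measure the gap between PBS and BSA in your own hands.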